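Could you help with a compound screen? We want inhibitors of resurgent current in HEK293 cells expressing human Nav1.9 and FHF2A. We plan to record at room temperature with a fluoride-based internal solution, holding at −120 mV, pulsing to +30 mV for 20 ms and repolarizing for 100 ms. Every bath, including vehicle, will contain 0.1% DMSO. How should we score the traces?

Most people would ask about solvent effects, but your matched DMSO covers those. I'd look at the long step, which leaves time for more than one process to produce signal. Credit a mixed total to one contributor and you exaggerate it. In diluted benzene-degrading cultures, for instance, nitrite is read as benzene consumed, yet it can accumulate before any is touched, probably because other microbes are using vitamins.

Your extra contributor is a current that grows over tens of milliseconds, persists and needs no FHF. It is probably window current, from channels reopening where activation and availability overlap. A whole-step maximum could stay high after a compound abolished resurgence, costing you a hit.

Nav1.9's FHF-mediated resurgent current is fast, peaking at about 2 ms, so score it separately. Use FHF-free cells to fix a window starting after the tail, around 4 ms, and ending before the slow rise. Divide its largest leak-subtracted inward current by the peak transient current near −30 mV. Report the late current under its own name, and don't subtract it, since its growth after the peak would come out of your score.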